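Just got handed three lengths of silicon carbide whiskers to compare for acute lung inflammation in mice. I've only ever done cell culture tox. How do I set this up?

I'd give a single dose by oropharyngeal aspiration and compare lung lavage neutrophils and histology at 24 hours and seven days. Start animal ethics approval now, and find an experienced group to train you, since dosing and lavage technique drive much of the variation.

1. Arrange containment. Silicon carbide whiskers are probable human carcinogens, so handle the powder in a HEPA-filtered enclosure agreed with your safety office.
2. Characterise the samples. Measure length and diameter by electron microscopy after dispersion, and test for endotoxin. Estimate fibres per microgram, since equal masses contain more short whiskers than long ones.
3. Disperse them in PBS with 0.6 mg/mL mouse albumin and 0.01 mg/mL DPPC. Bath sonicate briefly and identically, because hard sonication can break whiskers, and remix before every mouse.
4. Run a pilot. Using C57BL/6 mice of one sex, aged 8 to 10 weeks, try 10, 30 and 100 µg of the longest whisker in three mice each. Choose two doses below the plateau.
5. Set up the main study with six to eight mice per group per time point, plus about three for histology. Include vehicle and a positive control, such as 5 to 10 µg LPS at 24 hours, and ideally short and long reference fibres. Spread every group across dosing days.
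6. Dose 50 µL under isoflurane, holding the tongue forward until it is inhaled. Practise with dye first, and monitor weight and breathing afterwards.
7. Euthanise by anaesthetic overdose, tie in a tracheal cannula and lavage three times with 0.8 mL cold PBS, recording recovery. Keep the first wash's supernatant for protein and fresh LDH, then pool the cells for total counts and blinded 400-cell cytospin differentials.
8. Inflate the histology animals' unlavaged lungs with 10% formalin and score coded H&E sections of every lobe. Lavage can understate inflammation from long fibres, possibly because congested regions release few cells.

Compare absolute neutrophil counts by both mass and fibre number. If a whisker gives modest counts but severe lesions, report both and leave its rank unresolved. If mice are limited, keep the two doses and drop day seven, and consider tying off one lung for histology and lavaging the other with less fluid. Your culture skills also offer a useful first step: IL-1β release from primed macrophages can give a provisional ranking while you await approval.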